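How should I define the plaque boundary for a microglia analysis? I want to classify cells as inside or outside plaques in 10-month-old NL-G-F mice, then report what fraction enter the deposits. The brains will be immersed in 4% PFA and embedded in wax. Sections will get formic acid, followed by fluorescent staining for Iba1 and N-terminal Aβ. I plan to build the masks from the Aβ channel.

Most people would start by tuning an intensity threshold until the masks look right. No threshold can tell you how much of that boundary depends on fixation. In this line, PFA gives a diffuse halo of N-terminal Aβ and Aβ38 around the core, while Bouin's or Davidson's gives compact plaques. A cell could therefore count as inside with one preparation and outside with another.

Before building masks, perfuse with PBS and fix one hemisphere per mouse in PFA and the other in Bouin's, for one day. Never let Bouin's dry out, as dry picric acid is explosive. Embed the halves alike and retain formic acid retrieval, since citrate autoclaving does not remove the Aβ38 halo. Stain for N-terminal Aβ and for Aβ38 with Aβ42, and check that Iba1 works in both halves. Use identical imaging settings and one masking rule.

Bouin's gives compact outlines, although those are not necessarily truer. If your inside fraction changes between halves, report it as fixative-dependent and make every group comparison within a single fixative.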